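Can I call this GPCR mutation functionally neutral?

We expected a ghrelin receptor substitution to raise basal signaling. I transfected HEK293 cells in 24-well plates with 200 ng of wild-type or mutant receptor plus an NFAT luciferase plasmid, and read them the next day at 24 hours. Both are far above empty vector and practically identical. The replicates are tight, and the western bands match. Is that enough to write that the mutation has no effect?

Best answer: What catches my eye is that both receptors are far above control at a single, generous dose after a full day. They may both have maxed out the response, which can conceal a gap of around threefold however tight your replicates are.

Repeat with 100 ng each of receptor and reporter, and harvest roughly 9 hours after the mix goes on. A membrane protein working through second messengers can give a usable signal that soon. If possible, also run twofold dose steps from 6 ng up to the plateau at 24 hours, with fixed reporter and empty vector as filler.

Normalize to empty vector from the same harvest, then take mutant over wild type separately for every condition. Trust those where both are clearly induced and still climbing, and redo the western there. If they match in that range, report no detectable difference, giving dose and time. If the mutant leads until the curves flatten, that supports higher potency.

Nine hours has only modest support, so shift later if your signal is barely above background.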